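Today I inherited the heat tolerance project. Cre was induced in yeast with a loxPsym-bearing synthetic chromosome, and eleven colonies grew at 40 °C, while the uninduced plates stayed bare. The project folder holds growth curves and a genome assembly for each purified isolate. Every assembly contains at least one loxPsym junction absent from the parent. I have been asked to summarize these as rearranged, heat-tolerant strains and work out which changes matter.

Collections like this arise when Cre acts on some cells in a culture and the stress then picks out whatever can grow. Cells that escape recombination also escape its damage, so they can make up much of the harvest even when the uninduced plates are bare. That becomes a problem when someone infers a rearrangement from growth alone.

Am I doing that here? No, because all eleven isolates have their own assemblies, and each shows a new junction. There are no untested colonies whose status I need to estimate. Repeating the selection with a marker of Cre activity would tell me less about these strains than I already know. I will describe all eleven as rearranged, as requested.

That leaves the ordinary mapping work. I will list the junctions and look for any shared by independent isolates. Then I will backcross the best growers to wild type and use PCR tags to see which synthetic regions segregate with heat tolerance. Finally, I will rebuild the leading change in the parent and test it at 40 °C.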